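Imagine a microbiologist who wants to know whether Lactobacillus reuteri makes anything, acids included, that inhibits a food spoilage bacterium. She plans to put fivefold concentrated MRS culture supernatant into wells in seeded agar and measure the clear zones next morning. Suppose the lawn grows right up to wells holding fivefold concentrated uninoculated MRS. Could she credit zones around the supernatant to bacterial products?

Your first instinct is to measure the zones and credit the bacteria, and you are right. MRS becomes a trap when we put it on mammalian cells, where a few percent can halve a sensitive line's MTT signal and we must titrate it before dosing. Her plates contain no mammalian cells, and the indicator grows normally beside equally concentrated broth. Acids count towards her question, too. So she should keep the fivefold concentrate, measure zone diameters on replicate plates, and report them as inhibition by L. reuteri products.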